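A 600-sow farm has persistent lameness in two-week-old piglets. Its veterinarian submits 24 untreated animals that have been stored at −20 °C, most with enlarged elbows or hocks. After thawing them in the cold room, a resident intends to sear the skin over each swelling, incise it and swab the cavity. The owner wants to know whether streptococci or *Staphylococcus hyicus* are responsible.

**1. Which change matters most, and why?**

She should clean the skin and apply 70% alcohol, let it evaporate, set flammable supplies aside, and only then flame for 2–4 seconds. Bacteria can multiply during thawing and escape brief heat among hairs and wrinkles. Adding alcohol may cut mixed cultures by around half. She still needs a fresh sterile blade and must keep the swab clear of the cut skin.

**2. Which joint should she sample first?**

She should start with a normal-looking opposite joint, because considerable contamination persists. If *S. hyicus* is about as frequent in these controls as in swollen joints, its presence proves little. Streptococci found mainly in joints with lesions, in heavy pure growth, would be persuasive. Controls can themselves be infected, so doubtful cases need histology.

**3. How can she tell whether the preparation is adequate?**

Its benefit is uncertain, so she should calculate mixed cultures divided by joints sampled, by joint type and separately for controls. Continued high values would favour trying aspiration directly after euthanasia.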